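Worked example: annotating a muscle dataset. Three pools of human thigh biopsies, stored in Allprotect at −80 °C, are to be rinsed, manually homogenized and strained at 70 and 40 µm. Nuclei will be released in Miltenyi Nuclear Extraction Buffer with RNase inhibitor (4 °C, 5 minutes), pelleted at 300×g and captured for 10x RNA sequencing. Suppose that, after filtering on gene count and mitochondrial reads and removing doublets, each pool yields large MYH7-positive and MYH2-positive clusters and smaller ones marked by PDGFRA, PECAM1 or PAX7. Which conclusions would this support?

I first wonder whether discarding the cytoplasm leaves enough RNA for annotation. A nucleus holds very roughly a tenth to a fifth of a typical cell's mRNA, so I expect fewer detected genes and more intronic reads than from whole cells. But broad identities need only several hundred genes per nucleus, against perhaps one or two thousand typically detected. Distinct marker clusters in all three pools show that enough survived storage and extraction.

Could the preparation lose particular populations? Nuclei are roughly 5 to 15 µm across and pass easily through a 40 µm strainer, whereas fibres are around 50 to 100 µm wide and far too long to capture intact. Extraction is therefore what makes them accessible. At 300×g, I estimate that nuclei settle a centimetre or more per minute in watery buffer, enough for an ordinary spin. Five minutes of lysis might leave some trapped in connective tissue, and a twofold recovery bias would distort proportions, but it wouldn't change the identities of those recovered. Even satellite cells, normally just a few percent of nuclei, appear in every pool.

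I would annotate the MYH7 clusters as slow type I myonuclei, MYH2 as fast type IIa myonuclei, PDGFRA as fibro-adipogenic progenitors, PECAM1 as endothelial cells and PAX7 as satellite cells. The results support the conclusion that this workflow reproducibly recovers these major populations from Allprotect-stored muscle. I would report cluster sizes as shares of recovered nuclei, since each fibre contributes many, and describe the expression profiles as nuclear.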